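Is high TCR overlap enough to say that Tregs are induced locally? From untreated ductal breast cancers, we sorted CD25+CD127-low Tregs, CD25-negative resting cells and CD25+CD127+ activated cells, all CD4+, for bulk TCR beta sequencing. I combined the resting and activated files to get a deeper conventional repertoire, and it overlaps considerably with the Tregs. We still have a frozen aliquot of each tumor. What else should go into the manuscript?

Undo the merge before interpreting anything. Your "activated" tube may hold largely Treg-like cells, because CD25+CD127+ cells in breast tumors can express FOXP3, CCR8, LAYN and CTLA4 while keeping CD127. They can also supply many of the matches to Treg clones, which your combined file credits to conventional cells.

Return to the three original files for each patient. Calculate Morisita–Horn similarity for every pair and identify clones found in all three. Next, add up the Treg frequencies of clones seen in the double-positive tube, then do the same for the CD25-negative tube. If the first sum is large and the second is small, pooling drove your result. Check sort purity too, as contamination of 1–3% can explain a clone that is abundant in one tube and rare in another.

Use the frozen aliquots for index-sorted single-cell RNA and TCR sequencing of all three populations. The Treg-like pattern is supported by few tumors, and bulk RNA would not distinguish mixed cells from intermediate ones.

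Even confirmed sharing shows only common ancestry. It cannot establish local induction or its direction.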